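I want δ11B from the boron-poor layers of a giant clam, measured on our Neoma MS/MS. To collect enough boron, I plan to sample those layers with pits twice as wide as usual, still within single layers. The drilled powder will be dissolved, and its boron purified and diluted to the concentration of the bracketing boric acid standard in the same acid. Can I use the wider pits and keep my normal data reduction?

These ratios will come from nebulised solutions, each compared with the standard solution run before and after it. Pit width determines how much powder I collect. After purification and dilution, the plasma receives the same boron concentration in the same acid, however large the hole was.

The size effect I remember on the Neoma MS/MS belongs to nanosecond laser ablation. There, carbonate δ11B climbs when the beam on the sample is wider than the beam on the bracketing glass, and I would match the two beams to avoid it. My clam will be dissolved first. A bigger pit cannot change the aerosol or the mass entering the plasma, so neither proposed explanation for that rise has any way to operate.

All I need are my ordinary solution checks on procedural blanks, boron recovery and a carbonate reference taken through the chemistry. I'll drill the wider pits and reduce the data as I always do.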